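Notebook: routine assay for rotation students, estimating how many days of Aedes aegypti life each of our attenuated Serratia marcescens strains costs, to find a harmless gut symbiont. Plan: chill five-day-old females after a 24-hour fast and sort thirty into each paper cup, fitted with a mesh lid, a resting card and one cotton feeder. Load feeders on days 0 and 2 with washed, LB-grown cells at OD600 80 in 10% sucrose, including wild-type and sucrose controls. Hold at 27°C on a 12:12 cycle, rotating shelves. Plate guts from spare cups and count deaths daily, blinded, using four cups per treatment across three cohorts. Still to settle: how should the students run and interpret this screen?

The survival gap measures harm from infection only if the treated females are otherwise as well fed as the controls. Chilling and fasting apply to every cup, washing removes most spent LB, and shelf rotation deals with incubator gradients, so none of these should create a strain effect alone.

The feeder is more troubling. An OD600 of 80 is a slurry of very roughly tens of billions of cells per millilitre. Mosquitoes may avoid it, and live Serratia can consume the sucrose and release fermentation products while the cotton sits at 27°C. These females are already fasted and have no other source of sugar or water, so those that feed poorly could die within days while controls drink freely. A harmless strain could then look lethal. Comparison with wild type would not remove the error, because attenuation may alter metabolism or secreted products, and with them palatability and dose.

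Gut plating shows that sampled survivors carry bacteria, but a small sip could establish that without sustaining the mosquito. Heat-killed cells would not settle the matter either, since they do not ferment the meal. It is simpler to separate dosing from nourishment.

I am fairly confident that the current design risks counting starvation or dehydration as virulence, though I cannot say by how much, so I would make two changes. First, replace the two loadings with one exposure of a few hours to fresh suspension containing food dye, dyeing the control meal too. Record the fraction that feed and keep equal numbers of similarly engorged females. Second, maintain every cup afterwards on clean, regularly replaced 10% sucrose. Students can then report mean days lost over a fixed follow-up after a confirmed meal, treating a strain as promising if it persists in the gut and survival stays close to that of the sucrose controls.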